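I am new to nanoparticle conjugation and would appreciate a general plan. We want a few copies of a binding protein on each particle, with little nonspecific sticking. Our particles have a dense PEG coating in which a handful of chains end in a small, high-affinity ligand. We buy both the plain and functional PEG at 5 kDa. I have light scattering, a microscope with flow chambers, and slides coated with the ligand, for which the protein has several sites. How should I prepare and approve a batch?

Most people would add a hundredfold excess of protein, wait an hour, and accept a clean size distribution. That can approve a batch in which most particles carry nothing. PEG chains vary in length, and a small end group is easily covered by neighbours of the same nominal size. Even streptavidin and biotin can slow from 10⁷ to around 10²–10³ M⁻¹s⁻¹.

1. Change the coating first, because this matters most. Keep your 5 kDa functional PEG and buy 3 kDa plain PEG so that the ligand stands above it. If the lengths cannot change, begin with micromolar protein.

2. Plan around the absolute protein concentration C and time t. Occupancy is approximately f = 1 − exp(−kCt), where k is the association constant in the coating. For k = 300 M⁻¹s⁻¹, an hour fills about 2% of sites at 20 nM and nearly 90% at 2 µM.

3. Drip particles into stirred protein to limit aggregation. Make batches at 20, 200 and 2,000 nM, including a protruding-ligand reference whose activity levels off as concentration rises.

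4. Wash away free protein, equalize particle concentrations, and record initial capture rates on your slides. Subtract the rate for a blocked control. Make sure capture is well below the transport limit, since delivery-limited batches look alike.

5. Calculate the mean loading as m = N × (batch rate/reference rate). N is the saturated loading and cannot exceed the ligand count. The empty fraction is exp(−m), so with N = 4, a batch at one eighth of the reference rate is about 60% empty.

6. Incubate any weak batch for longer. Improvement indicates slow binding, while no change suggests permanently hidden sites.

Approve batches on capture. The numerical guidance rests on a narrow range of streptavidin-gold preparations and assumes capture is proportional to protein count, so titrate your own chemistry and watch whether supposedly empty particles pass without sticking.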